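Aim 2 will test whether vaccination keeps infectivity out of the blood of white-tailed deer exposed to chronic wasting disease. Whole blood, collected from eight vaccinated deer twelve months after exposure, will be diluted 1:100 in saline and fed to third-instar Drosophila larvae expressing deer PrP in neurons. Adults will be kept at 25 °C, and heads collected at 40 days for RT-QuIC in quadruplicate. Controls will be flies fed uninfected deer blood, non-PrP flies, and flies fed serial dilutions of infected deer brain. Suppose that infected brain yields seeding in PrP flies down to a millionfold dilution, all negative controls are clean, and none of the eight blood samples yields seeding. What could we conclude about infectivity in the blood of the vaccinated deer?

The brain series shows that the flies can take up deer prions by mouth and produce detectable seeding by 40 days. Clean non-PrP flies argue against leftover inoculum explaining that signal, and the uninfected blood controls argue against spontaneous seeding. So the species barrier, rearing temperature and collection time are evidently workable, at least for brain.

The saline step makes the blood easier to feed, but it also spends a hundredfold of your sensitivity. If the millionfold brain dilution and the diluted blood are fed in the same way, the original blood must hold roughly one ten-thousandth of the brain's infectivity to register. Blood is expected to carry far less than brain, and could easily fall below that level while still transmitting disease in a transfusion. A larva eats only a minute volume, and quadruplicate RT-QuIC wells cannot recover a dose that was never swallowed.

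Haem can inhibit RT-QuIC, but little should remain in adult heads after metamorphosis and 40 days, so that worries me much less. Blood could, however, alter feeding or uptake, and its largely cell-associated prions may behave differently from those in homogenised brain. The brain dilutions don't test that.

Then there are the deer themselves. At twelve months, blood infectivity may vary with exposure dose, route and PrP genotype, and nothing here shows that these animals would have tested positive without vaccination. An effective vaccine and a useless one could both give you eight negatives.

You could conclude only that no infectivity was detected in 1:100 blood by this assay, not that it was absent or that vaccination reduced it. I am confident of that limit, though I can't predict whether the flies will detect infected blood. I would add blood from unvaccinated deer, matched for exposure and genotype, collected at twelve months and processed identically, and make the aim a comparison between the groups. If those samples are reliably positive, your eight negatives would support a reduction below the detection limit, and otherwise they would say nothing about protection.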